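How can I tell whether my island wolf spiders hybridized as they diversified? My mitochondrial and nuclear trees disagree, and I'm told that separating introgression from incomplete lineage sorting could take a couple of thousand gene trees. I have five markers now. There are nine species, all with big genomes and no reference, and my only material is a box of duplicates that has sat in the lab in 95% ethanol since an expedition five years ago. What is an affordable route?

Try getting those gene trees from RNA in your duplicates. Despite warm storage, they may yield thousands of shared single-copy genes, while shotgun reads would mostly land outside genes. Keep vouchers, powder whole blotted spiders over liquid nitrogen, and extract with 900 µl of TRIzol plus 8 µl of glycogen, scaling up for large animals. Sequence amplified cDNA from the best extracts, assemble, remove contaminants and assign orthologs. Then test whether the two discordant topologies around each branch are equally frequent, as lineage sorting alone predicts. Pilot a few animals first, because success per specimen is uncertain.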